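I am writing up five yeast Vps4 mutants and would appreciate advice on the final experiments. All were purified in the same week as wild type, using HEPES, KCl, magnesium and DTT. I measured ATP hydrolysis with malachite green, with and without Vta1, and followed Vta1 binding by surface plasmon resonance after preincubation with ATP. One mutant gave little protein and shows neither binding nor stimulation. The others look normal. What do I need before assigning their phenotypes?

The usual course is to replicate the same purification, but that also replicates anything the purification does to each mutant. AAA-ATPase variants can respond differently to being prepared without nucleotide, and brief ATP preincubation may not erase the difference. Your two assays share that history, so their agreement cannot exclude it.

1. Grow wild type and all five mutants, and split each harvest before lysis. Use your current buffers for one half, and add 1 mM ADP to every buffer for the other, through size exclusion. Change nothing else. This step matters most, and it includes the normal-looking mutants because they may have hidden defects.
2. Record both yields. Improvement with ADP is a warning, although good yield does not clear a variant. ADP can also lower yield.
3. Determine concentrations by Bradford, since ADP absorbs ultraviolet light.
4. Divide buffer ADP by the assay dilution factor to find the carryover. A fiftyfold dilution leaves 20 µM. Bring all assays to the same final ADP so that direct inhibition cannot explain a difference.
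5. Measure specific activity alone and with saturating Vta1. Give both rates and their ratio, because a raised basal rate can itself reduce fold stimulation.
6. Run binding on both preparations with the same ATP concentration in sample and running buffer. Inspect dissociation, since an unstimulated mutant might bind and fail to release.
7. Repeat with independent preparations, always comparing against wild type from the same condition.

A defect present both ways is more securely due to the mutation. If your inactive mutant binds after ADP purification, it is capable of binding, and you should report both results with their conditions. Check it against cargo sorting in yeast, and measure folding, assembly and bound nucleotide before offering a mechanism.

This advice rests on one enzyme at one ADP concentration, so start with a small pilot. Neither preparation is known to represent the cell better.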